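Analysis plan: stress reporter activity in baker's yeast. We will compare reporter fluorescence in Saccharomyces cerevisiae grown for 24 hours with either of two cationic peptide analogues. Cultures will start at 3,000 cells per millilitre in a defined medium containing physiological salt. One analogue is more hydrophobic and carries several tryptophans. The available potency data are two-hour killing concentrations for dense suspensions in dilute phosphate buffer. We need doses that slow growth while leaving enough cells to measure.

Each dose will be set separately, at one quarter to one half of the concentration that cuts metabolic activity by 90% in our medium, at our density and duration. We will not apply a shared salt correction. A salt-sensitive analogue can need tens of times its buffer killing concentration, whereas fewer cells and longer exposure can cancel a tolerant analogue's small salt penalty. We will therefore accept a dose below the buffer killing concentration. This reasoning rests on limited Candida evidence, so a parallel dilution plate will confirm partial growth.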